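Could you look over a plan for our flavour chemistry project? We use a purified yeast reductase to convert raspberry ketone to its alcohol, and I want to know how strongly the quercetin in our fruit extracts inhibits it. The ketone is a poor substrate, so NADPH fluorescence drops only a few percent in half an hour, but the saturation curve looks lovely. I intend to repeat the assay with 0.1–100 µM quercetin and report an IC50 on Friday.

A quick fluorescence IC50 could reflect background drift more than inhibition. Quercetin absorbs the light that excites NADPH, and your tiny slope will shrink further with inhibitor and subsaturating ketone. Wells without enzyme may then fade faster than complete reactions, leaving negative rates. Your saturation curve never tested this, and separate NADPH standards at each dose cannot turn a negative difference positive.

Measure the alcohol itself, since it has essentially no background.

1. Establish that it is the only product, and pick a time at which it is still accumulating linearly.
2. Incubate the quercetin series in triplicate with ketone slightly below Km, alongside solvent controls and quercetin-containing blanks without enzyme.
3. Stop everything at that time with cold acetonitrile, add internal standard and centrifuge.
4. Extract, derivatise and quantify by GC-MS against authentic alcohol. Verify that the ketone separates and the blanks lack product.
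5. Express product as a percentage of control and fit 100/[1 + ([I]/IC50)^h], where h describes steepness.

I am extrapolating from one steroid reductase system, so record fluorescence before stopping and compare both readouts.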